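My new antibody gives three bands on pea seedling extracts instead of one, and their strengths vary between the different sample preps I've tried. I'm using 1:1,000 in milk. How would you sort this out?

Since the pattern changes with the prep, I would suspect proteolysis first, especially if the extras are smaller than expected. Grind frozen tissue into 10% TCA, wash with acetone, dissolve in SDS buffer with fresh 100 mM DTT, and run it beside your earlier preps. Lower bands that fade were breakdown products, while upper ones that fade were probably disulfide complexes or aggregates.

Persistent bands suggest cross-reactivity or isoforms. Try 1:5,000 with 10 µg protein, plus preimmune and secondary-only controls. Remove the cotyledons and check the Ponceau, because abundant storage proteins and Rubisco often attract antibody.

Competition with the antigen shows which bands are antigen-related, although a mutant or silenced plant is better proof. If unrelated bands remain, affinity purify the antibody.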